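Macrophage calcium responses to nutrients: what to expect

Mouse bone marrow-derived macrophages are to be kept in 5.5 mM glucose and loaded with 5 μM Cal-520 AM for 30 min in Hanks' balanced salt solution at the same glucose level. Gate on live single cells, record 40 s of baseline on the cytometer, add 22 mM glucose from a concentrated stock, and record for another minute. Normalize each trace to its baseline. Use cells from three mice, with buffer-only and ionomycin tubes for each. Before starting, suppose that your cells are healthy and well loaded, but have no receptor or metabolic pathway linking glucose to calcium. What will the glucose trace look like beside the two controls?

With no glucose-sensing route, I need to ask what the addition does physically. Adding 22 mM glucose raises osmolarity from roughly 290 to 312 mOsm, or about 7 to 8 percent, and the buffer tube does not reproduce that. Water leaves within seconds, faster than glucose can equilibrate, so I expect the cells to shrink by roughly 5 percent.

Could that look like a response? The cytometer measures fluorescence from the whole cell, and shrinkage leaves the amount of dye unchanged. Free calcium might briefly rise from about 100 to 105 nM. With a dissociation constant near 320 nM, Cal-520 would brighten by roughly 4 percent at most, and buffering and pumps would reduce that. Osmotic stress can also trigger active signalling, but clear responses generally involve shifts several times larger, so I think a substantial one is unlikely here.

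I also wonder about the concentrated stock hitting some cells before it mixes. A 1 M stock would make up only about 2 percent of the volume, and prompt mixing disperses it in a second or so. That brief exposure should matter little, while any disturbance from pipetting or restarting flow will also appear with buffer.

I therefore expect the glucose trace to stay near 1.0 and essentially overlap the buffer trace, perhaps with the same small blip at addition. Ionomycin should produce a rapid, severalfold rise. A clear, sustained glucose response would be hard to explain by this small osmotic step alone.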